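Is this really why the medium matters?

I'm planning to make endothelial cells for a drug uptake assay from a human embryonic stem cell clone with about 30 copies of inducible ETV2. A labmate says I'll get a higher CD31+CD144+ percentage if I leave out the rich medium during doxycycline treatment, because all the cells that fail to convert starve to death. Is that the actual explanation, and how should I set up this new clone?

Starvation is only a possibility, and better conversion is another. The effect itself is clear: three days in plain DMEM/F12 gives over 95% purity in high-copy clones, and adding insulin reduces it.

Seed 2 million cells per six-well well. The next day, rinse and start 1 µg/mL doxycycline in either plain DMEM/F12 or your usual medium, feeding daily. On day three, count live CD31+CD144+ cells, since a higher percentage need not mean more cells. Keep your usual medium if plain falls short and yours does better. If plain approaches 95%, adopt it and expand afterwards to offset the drop in numbers.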